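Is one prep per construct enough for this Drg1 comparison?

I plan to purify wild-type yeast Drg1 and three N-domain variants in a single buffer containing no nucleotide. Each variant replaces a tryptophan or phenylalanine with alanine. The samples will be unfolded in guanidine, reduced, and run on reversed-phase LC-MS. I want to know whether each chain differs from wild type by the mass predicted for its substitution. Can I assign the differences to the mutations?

Most people would purify each construct once, measure the masses and subtract the wild-type value, and that is right for your question.

Purification conditions become a problem with Drg1 when you compare what the folded enzyme does. A variant can fail to bind Rlp24C or respond to it after nucleotide-free purification, yet do both after purification with ADP, even though the assay supplies ATP. Comparisons of binding and ATPase activity therefore call for both preparations.

Your samples are unfolded before measurement, and the quantity you want is the covalent mass of the chain. Noncovalently bound nucleotide comes off, free nucleotide separates from the protein on the column, and a chain weighs the same whether or not it was once correctly folded. None of the proposed routes by which ADP changes the functional results can alter that number.

Go ahead with one preparation of each in your usual buffer. Deconvolute the spectra, subtract the wild-type mass, and assign shifts that match the predicted values to the substitutions.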